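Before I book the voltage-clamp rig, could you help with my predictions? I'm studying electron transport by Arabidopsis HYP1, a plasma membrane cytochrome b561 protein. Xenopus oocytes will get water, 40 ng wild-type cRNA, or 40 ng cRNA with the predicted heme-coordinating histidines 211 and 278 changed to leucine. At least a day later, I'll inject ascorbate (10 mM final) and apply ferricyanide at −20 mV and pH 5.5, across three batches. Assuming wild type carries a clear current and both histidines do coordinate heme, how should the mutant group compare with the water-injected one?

Let's sketch the electron path. Ascorbate donates an electron on the cytosolic side, it passes through two membrane hemes in series, and ferricyanide collects it outside. Electrons leaving the cell give us an inward current. Each heme needs two histidine ligands, and leucine cannot coordinate iron, so whether our substitutions disrupt one heme or both, we break the path.

Could something keep a current going? The mutant would need to retain a properly placed heme with a workable redox potential, or let electrons jump the gap quickly enough to give nanoamps. With two ligands removed, both are unlikely. Native oocyte reductases or bath changes could give a small response, but the water group receives the same ascorbate and ferricyanide, so it shares that background. We should compare the ferricyanide-induced change, since resting leak may differ after cRNA injection.

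We should also allow that losing heme may destabilise the protein or keep it from the surface. That is quite plausible, but it predicts the same flat trace, so it affects only how we interpret the loss.

We therefore expect the mutant to be essentially indistinguishable from water-injected oocytes, with little or no ferricyanide-induced current in any of the three batches, while wild type gives a clear inward current. That would show that functional HYP1 needs at least one of these histidines. To claim specifically that the mutant reaches the membrane but cannot transfer electrons, we would add a surface expression check.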